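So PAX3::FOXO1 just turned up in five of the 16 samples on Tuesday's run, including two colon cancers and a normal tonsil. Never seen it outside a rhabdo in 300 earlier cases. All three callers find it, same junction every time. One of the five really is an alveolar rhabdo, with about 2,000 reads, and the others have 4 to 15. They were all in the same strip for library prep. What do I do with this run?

Hold the reports and repeat that strip. This is almost certainly carryover from the rhabdo during library prep, given the shared strip and counts below 1% of the source. Agreement between callers doesn't help, because they all see the same contaminating reads. The rhabdo's own call is sound, but don't report the fusion in the other four.

The likeliest route is a splash or aerosol when the caps were opened. Index hopping or cross-contaminated index primers come next, so check the sample sheet first. If the four share an i5 or i7 with the rhabdo, as strip neighbors often do with combinatorial indexing, hopping becomes a strong candidate and unique dual indexes are the fix. If you already use those, physical carryover is much more likely. Also check whether the five were sectioned or extracted together.

The quickest bench test is PAX3::FOXO1 RT-qPCR on the four original RNA stocks, with a no-template control and the rhabdo added last. Negative stocks put the problem at library prep or later, so you can reuse them. Positive stocks mean re-extracting from fresh sections. If a fresh extraction is still positive with clean blanks, check specimen identity and get FOXO1 FISH.

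Clean the bench and pipettes, open fresh reagent aliquots, and remake everything from that strip except the rhabdo, including any apparently clean neighbors and a water blank. Resequencing the existing libraries won't remove physical contamination.

Samples outside the strip can be released once the controls pass and their unfiltered calls show neither this junction nor traces of another sample's strong fusion. If either turns up there, or in a blank, repeat the whole batch.

Log the incident, and add a flag for any call that shares a junction with a much stronger one on the same run. That is safer than raising your read threshold, since real fusions in poor samples can also have only 4 to 15 reads.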